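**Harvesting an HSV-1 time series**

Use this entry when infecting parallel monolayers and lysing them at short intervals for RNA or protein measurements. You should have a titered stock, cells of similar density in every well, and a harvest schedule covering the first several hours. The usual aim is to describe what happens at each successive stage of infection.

1. Prepare a 39°C incubator. This temperature does the most to narrow expression onset. At 37°C, cells start hours apart, and restricting entry helps little because much variation apparently originates within the nucleus.
2. Inoculate at a multiplicity of about 20. Five already infects nearly everything, but 20 shortens the lag between the earliest cells and the typical cell. Omit serum starvation, which offers no evident extra benefit.
3. Bind at 4°C for one hour, rocking every 15 minutes, then rinse once with cold PBS to remove free virus.
4. Warm quickly to 39°C and start the clock. Small chambers take one volume of ice-cold medium, which prevents overheating, followed immediately by four volumes at 42°C. Test larger formats with a dummy well.
5. Keep waiting wells at 39°C, since cooling makes timing inconsistent.
6. Harvest equally heated mocks alongside, since heat affects host genes.
7. Verify the benefit against 37°C using a native viral gene in individual cells. Evidence rests mainly on a heat-responsive reporter in Vero cells and is weak for late stages.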